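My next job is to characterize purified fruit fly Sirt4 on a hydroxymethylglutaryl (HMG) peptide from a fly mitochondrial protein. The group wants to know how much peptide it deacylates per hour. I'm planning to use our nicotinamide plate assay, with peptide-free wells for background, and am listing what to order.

Nicotinamide alone won't give me that number. With purified Sirt4 and HMG-CPS1 peptide, it runs at two to three times the deacylation seen by mass spectrometry, and peptide-free wells don't remove the excess. Acetyl-CPS1 shows no such gap. Whether my fly system has one is unproven, so I can't just divide by three.

I'll begin with LC-MS beside the plate assay under identical conditions, calibrating substrate and product and running my peptide's acetyl version through both. I'll order those peptides and report the directly measured product per hour.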